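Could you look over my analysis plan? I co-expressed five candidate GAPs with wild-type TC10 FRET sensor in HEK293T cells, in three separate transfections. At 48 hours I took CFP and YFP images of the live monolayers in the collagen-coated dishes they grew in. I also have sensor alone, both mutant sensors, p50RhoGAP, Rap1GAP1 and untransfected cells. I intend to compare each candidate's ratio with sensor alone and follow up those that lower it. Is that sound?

The starting ratio of a wild-type TC10 sensor depends on how the cells are prepared. It is near the top of its range in attached HEK293T cells and drops to baseline when they are trypsinized, which hides GAP effects in suspension. You imaged your cells in the dishes where they grew, so that problem does not arise. Go ahead with the images you have.

Subtract the background from each channel using the untransfected cells, divide YFP by CFP, and average across fields to get one value per condition per transfection. Make the routine control checks: the mutants should separate clearly, sensor alone should lie toward the active one, and p50RhoGAP should lower the ratio while Rap1GAP1 leaves it unchanged.

Then compare each candidate with its matching sensor-only dish, treating the transfection as the replicate. Follow up those that give a consistent decrease. You can report that they reduce TC10 activity when overexpressed, although a claim of direct action would need further work, such as an assay with purified proteins.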